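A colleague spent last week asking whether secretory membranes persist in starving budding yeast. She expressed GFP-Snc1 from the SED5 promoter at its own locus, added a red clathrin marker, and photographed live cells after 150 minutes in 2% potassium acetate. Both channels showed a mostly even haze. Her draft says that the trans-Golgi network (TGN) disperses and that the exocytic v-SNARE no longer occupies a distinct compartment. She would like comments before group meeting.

These images cannot support either claim, because both signals would look diffuse even if the compartment persisted. Weakly expressed Snc1 loses its foci in almost all cells in acetate, while its paralog Snc2 remains bright on a remodeled TGN. Clathrin, meanwhile, leaves the membrane as Golgi PI4P falls.

She should repeat the experiment with a single N-terminal GFP on chromosomal SNC2, keeping the same promoter. Clathrin should be replaced by Drs2-3xmCherry, which spans the membrane. After checking growing cells, she should record whole-cell stacks roughly ten seconds apart, both early and late in starvation. She should first report the fraction of cells with foci in each color, then test whether those foci coincide, since that pairing is inferred from each protein's overlap with Tlg2.

Her existing strain will show whether the paralog difference holds in her background, which is not guaranteed. She should also avoid calling diffuse Snc1 inactive, because either paralog alone supports formation of CUPS, the compartment for unconventional secretion.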